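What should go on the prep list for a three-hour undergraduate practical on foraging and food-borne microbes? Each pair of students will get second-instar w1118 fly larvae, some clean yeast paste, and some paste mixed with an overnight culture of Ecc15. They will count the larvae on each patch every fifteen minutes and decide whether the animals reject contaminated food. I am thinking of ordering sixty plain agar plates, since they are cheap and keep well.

Order LB or apple agar plates. On plain agar the larvae stay on Ecc15 yeast, and your class would wrongly conclude that they never reject it. On nutrient plates they leave the same mixture rapidly. The best guess is that the overnight cells need feeding before they can produce whatever repels the larvae.

Resuspend the pelleted culture in PBS at OD600 200, and stir 100 µL into each 0.5 g of yeast. Use live cells, since heat-killed ones have no effect. Put out 100 µL patches 30 minutes before the larvae go on, leaving them at room temperature. That timing works, though it is unclear whether you could skip the wait. On LB, expect departures within minutes and over 80% gone by 2.5 hours, while larvae on clean yeast stay.

Rehearse once with both foods on both LB and plain agar for 2.5 hours. If larvae stay everywhere, check the dose and repeat with a fresh Ecc15 positive control on LB. If they leave only contaminated yeast on LB, prepare LB plates for the whole class.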